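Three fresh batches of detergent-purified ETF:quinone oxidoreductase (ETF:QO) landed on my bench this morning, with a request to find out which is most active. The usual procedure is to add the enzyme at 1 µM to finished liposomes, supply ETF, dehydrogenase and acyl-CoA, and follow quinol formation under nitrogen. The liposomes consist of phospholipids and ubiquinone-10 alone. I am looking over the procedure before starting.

Would adding the enzyme last matter? It would if these vesicles had to make ATP, because this much ETF:QO can impair coupling, probably by causing proton leak. Then I'd incorporate it before removing detergent. But mine contain no proton pump or ATP synthase, and quinone reduction needs no gradient. I'll add each batch directly as usual, match the lipid and detergent amounts, and subtract a blank without ETF:QO. After confirming that initial rates scale with the amount of enzyme, I'll rank the batches.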